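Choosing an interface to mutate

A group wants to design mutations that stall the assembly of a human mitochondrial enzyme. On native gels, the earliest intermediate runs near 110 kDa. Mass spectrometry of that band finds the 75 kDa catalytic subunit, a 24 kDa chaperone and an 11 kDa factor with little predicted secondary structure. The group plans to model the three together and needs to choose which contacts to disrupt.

Establish which proteins touch before modeling any contacts. The masses add up, but a small disordered factor can carry its complex far above the summed mass. It can also reach 110 kDa as a self-oligomer, so the mutations might target an interface this intermediate lacks.

Run a dilution series of each purified protein on native and SDS gels. A native ladder collapsing to one SDS band suggests self-association. Most importantly, reconstitute the pairs and the trio, verify their composition, keep them cold and run them beside the extract. Blot whole lanes for all three proteins and discount candidates that migrate elsewhere. For membrane proteins, first match detergent and lipid or spike the standard into extract. Model only contacts also supported by co-immunoprecipitation across knockout and rescue lines.

Complex II shows what is at stake. Where SDHA complexes containing SDHAF4 run near 150 kDa, the 100 kDa band is probably SDHA–SDHAF2 with separate SDHAF4 oligomers. Reported positions differ among laboratories, so measure your own before ordering mutants.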